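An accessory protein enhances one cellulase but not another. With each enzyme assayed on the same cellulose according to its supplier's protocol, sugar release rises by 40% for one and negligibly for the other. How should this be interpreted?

Treat it as a difference between two assays until you have compared the enzymes under the same conditions. The explanations I would consider, likeliest first, are these:

1. The protocols affect the accessory protein differently. Its binding and stability depend on pH, salt and temperature, while BSA or surfactant in one formulation can mask its benefit.
2. The digests reach different extents of conversion. Enhancement often disappears at high enzyme loading or near the plateau, and suppliers' units are rarely equivalent.
3. The enzymes really differ. One may benefit more from improved access because of its binding module or mode of action, or one preparation may already contain accessory proteins.

The quickest test is to run both enzymes under both protocols, with and without accessory protein, in triplicate. Adjust doses to give about 5% unassisted conversion, sample at 1, 4 and 24 hours, and use one sugar assay throughout. Include accessory protein alone, and cellulase plus an equal mass of BSA in its place.

If enhancement follows the protocol, vary its components individually. If it follows the enzyme and exceeds the BSA effect, you have evidence of selectivity under those conditions. Before calling the other enzyme unresponsive, try about one pH unit either side of its optimum, since the best pH for activity need not be the best for enhancement. Should either enzyme fail under the other's conditions, try 50 mM acetate, pH 5, at 40°C for both. Add excess beta-glucosidase throughout, since cellobiose accumulation can distort the comparison.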